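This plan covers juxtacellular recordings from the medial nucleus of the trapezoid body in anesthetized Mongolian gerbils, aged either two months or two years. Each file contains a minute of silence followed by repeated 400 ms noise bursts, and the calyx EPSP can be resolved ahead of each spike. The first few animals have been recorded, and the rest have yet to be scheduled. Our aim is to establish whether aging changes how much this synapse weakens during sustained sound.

The natural first step would be to average depression across all cells at each age. That could mistake a change in resting activity for a change in the terminal. Under a simple depletion model, strength during sound relative to baseline is about (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate), where f is the fraction depleted per spike and τ is the recovery time constant. A cell that is busy in silence starts out depleted and therefore appears resistant.

We will obtain each cell's spontaneous rate from the silent minute. We will then divide the mean maximum EPSP slope in the last 50 ms of noise by its pre-sound mean and plot this against that rate. Ages will be compared separately in slow and fast cells, with slow cells providing the primary test. We will also check that hearing thresholds, spontaneous rates and evoked rates are comparable.

Our provisional boundary of 20 Hz comes from limited mouse evidence, and prior depletion is an inferred mechanism. The first gerbils will therefore serve as a pilot to fix the boundary and determine how many animals will supply enough slow cells.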